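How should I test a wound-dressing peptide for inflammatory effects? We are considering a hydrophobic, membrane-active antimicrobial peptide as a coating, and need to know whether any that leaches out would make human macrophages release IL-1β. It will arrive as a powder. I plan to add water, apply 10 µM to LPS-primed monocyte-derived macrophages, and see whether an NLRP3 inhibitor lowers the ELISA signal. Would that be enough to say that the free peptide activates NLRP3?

Not on its own, because a hydrophobic peptide in water may not be free peptide at all.

The warning comes from synthetic candidalysin in THP-1 cells. In water it forms microparticles that carry most of its activity, and at 10 µM it drives IL-1β release through NLRP3. Started in DMSO, it is roughly ten times as cytotoxic, and 1 µM releases IL-1β even with NLRP3 blocked. Why the pathways differ is still open. Findings also vary among labs, and your peptide and primary cells may behave differently, so start with DMSO and check as follows.

1. Dissolve the powder in neat DMSO at 1 mM. The volume in µL is the mass in mg multiplied by 1,000,000 and divided by the molecular weight in g/mol. Prepare a water stock from another portion.
2. Bring each to 10 µM and search for particles at 200×, using vehicle as your reference.
3. Should you see any, give 100 µL of stock a five-minute spin at 100 × g. Compare the activity of the top 80 µL, undiluted, with that of the last 20 µL made up to 100 µL. This shows whether the active material settles out.
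4. Pilot both stocks at 0.1, 1 and 10 µM for three hours. Omit serum and keep DMSO at 1% everywhere. Measure LDH alongside IL-1β, and choose your working dose from these curves, as candidalysin's 1 µM may not transfer.
5. Include matching wells given 2 µM MCC950 an hour before the peptide, and use nigericin as proof that NLRP3 is being inhibited.

Don't substitute a phagocytosis inhibitor for these steps. With candidalysin, it lowers the response to both preparations and so cannot distinguish them.

If your peptide demonstrably dissolves in water, you can carry on with water. Otherwise use the DMSO stock, and claim NLRP3 activation by free peptide only when MCC950 reduces the response to a preparation without microparticles.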